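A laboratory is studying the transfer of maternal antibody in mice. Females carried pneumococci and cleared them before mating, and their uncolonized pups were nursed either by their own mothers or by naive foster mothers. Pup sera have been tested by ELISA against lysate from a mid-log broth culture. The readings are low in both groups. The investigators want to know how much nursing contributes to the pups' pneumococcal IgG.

In an unsaturated well, the background-corrected signal is roughly S = k × Σ(aᵢ × cᵢ). Here aᵢ is the binding activity of antibodies against antigen i, cᵢ is that antigen's amount on the plate, and k is a detection constant. The difference between groups is therefore ΔS = k × Σ(Δaᵢ × cᵢ). Even a large antibody difference disappears when the corresponding cᵢ is near zero.

The pups' antibodies arose in their mothers, against pneumococci growing as aggregates and biofilms. Some of those targets are scarce in broth cells, and matching total protein does not restore them. It follows that a null result needs checking on a biofilm coating.

That coating helps only if the strain forms good biofilms. Stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, solubilize in acidified ethanol, and measure at 595 nm. Add a strong former if necessary.

To change the antigen mixture, grow a 1:100 dilution in Todd-Hewitt broth with 0.5% yeast extract, undisturbed in a 100 mm polystyrene dish, for 24 hours at 37°C in 5% CO₂. Drain it, wash gently twice with PBS, gather the layer in 1 mL PBS, and pellet. Take parallel broth cells at an optical density of 0.3–0.5.

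To hold other factors steady, clear both pellets at 37°C in Tris-buffered saline with 1% Triton X-100, plus deoxycholate and SDS. Match loading by BCA and stained gel. Coat at 2 µg/mL in PBS overnight at 4°C, with equally low detergent. Titrate every serum around 1:1,000 on both, checking that pups of entirely naive parentage and nursing read low.

Report both signals and R = S(biofilm)/S(broth), which becomes unstable as its denominator approaches zero. Since R depends on each serum's antibodies, no fixed correction can be assumed. Compare groups by litter, check maternal carriage density, and assess capsule's share with an unencapsulated derivative. Dish biofilms only approximate nasal growth, and applying this to maternal transfer is an inference that the paired readings will test.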